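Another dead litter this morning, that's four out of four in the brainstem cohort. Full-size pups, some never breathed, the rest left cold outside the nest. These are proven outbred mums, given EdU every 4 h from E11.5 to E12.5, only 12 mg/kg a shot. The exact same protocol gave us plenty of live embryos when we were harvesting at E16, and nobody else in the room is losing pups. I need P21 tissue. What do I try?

My best bet is the injection schedule. Dosing every 4 h from E11.5 to E12.5 can cost nearly every pup, even when tolerated a day earlier, and your seven shots add up to 84 mg/kg. Embryos can look fine at E16 because they don't yet need to breathe or suckle, and you are labeling while those brainstem circuits form.

Switch to four injections 6 h apart: noon at E11.5, 18:00, midnight and 06:00. At 15 mg/kg in ICR dams, this allows live, reared pups and labels far more cells than one pulse. Keeping your 12 mg/kg is reasonable. Follow two or three pilot litters through nursing, and check brainstem coverage against a single pulse, since this is a cortical schedule.

Whether EdU toxicity or repeated handling is to blame is unclear, so don't count on smaller shots every 4 h. To check, run two or three dams on the old schedule with vehicle alone. If their pups thrive, EdU is implicated. If not, suspect handling or the vehicle, especially any DMSO.

Involve your vet now, particularly for dams already dosed. Look for cleft palate and milk spots in the dead pups, and compare your E16 sections with untreated tissue for pyknosis or cleaved caspase-3. Fostering is only likely to save pups that breathe and suckle well.

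If losses continue, give each dam one 12 mg/kg pulse, using separate litters at E11.5, E12 and E12.5, or pilot cumulative BrdU at about 20 to 30 mg/kg per shot. It is generally better tolerated, though it needs acid or heat retrieval. If single EdU pulses still cost you litters, fall back on one 50 mg/kg BrdU pulse.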